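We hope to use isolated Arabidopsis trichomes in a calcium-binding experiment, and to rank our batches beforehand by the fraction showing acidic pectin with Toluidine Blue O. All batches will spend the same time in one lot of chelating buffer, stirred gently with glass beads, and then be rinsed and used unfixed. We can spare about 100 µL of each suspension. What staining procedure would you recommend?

People usually fear that unequal extraction by the chelator will distort such a ranking, but your batches all get the same exposure. I would think instead about how little the harvest disturbs the cells. When an agent must cross a closed boundary, the response can measure ease of entry more than what lies beyond. A useful antibiotic can seem inactive against bacteria in an implanted catheter piece unless the tube is slit open, probably because they are sheltered from it.

Your dye faces a comparable obstacle. After five minutes, vortexed trichomes are mostly pink-purple and stirred ones mostly clear or faint, probably because stirring leaves them intact. A quick stain would underrate your batches and could put the most damaged one first.

Give them about an hour, by which time stirred trichomes stain too. Put 20 µL of suspension and 20 µL of 0.02% aqueous dye in a closed tube, in the dark at room temperature. Count pink-purple cells against all cells examined, and if a batch still looks pale, stain longer before marking it down.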